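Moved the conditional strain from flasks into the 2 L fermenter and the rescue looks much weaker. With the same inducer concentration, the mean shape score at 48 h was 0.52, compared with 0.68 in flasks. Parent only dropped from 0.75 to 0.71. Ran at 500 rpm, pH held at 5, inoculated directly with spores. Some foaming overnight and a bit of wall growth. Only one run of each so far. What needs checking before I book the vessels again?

My best bet is that the vessel changed how pellets form, and the conditional strain is more sensitive to that. It fell from 91% to 73% of the parent's score, though one run can't establish the difference. I'd check these in order:

- Shear may be damaging weaker hyphae. Look for fragments and torn pellets in your images. If present, start around 250 to 300 rpm, increasing to keep dissolved oxygen above 30%.
- Spore aggregation depends on pH and inoculation. Compare your usual flasks with ones buffered at pH 5, each started from spores or a preculture, and use a preculture if that restores rescue.
- Induction may have faded through higher biomass or breakdown. Compare dry weights, try a top-up at 24 h, and exclude light if you use doxycycline.
- Foam and wall growth remove spores and can bias samples. Add about 0.1 mL/L of PPG 2000, keep airflow low until germination, and check that pellets fit through the sampling port.

Start with the images and the oxygen and pH logs. If edges look ragged from patches of healthy hyphae, compare diameter and aspect ratio separately, since a score that includes solidity may understate rescue. Then run one triplicate flask experiment with both strains, including baffled flasks and an antifoam control.

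Book at least two more runs per strain, sampling at 24, 36 and 48 h to compare at matched biomass. If the flasks reveal nothing, seed the vessel with preformed pellets to separate formation from later damage.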